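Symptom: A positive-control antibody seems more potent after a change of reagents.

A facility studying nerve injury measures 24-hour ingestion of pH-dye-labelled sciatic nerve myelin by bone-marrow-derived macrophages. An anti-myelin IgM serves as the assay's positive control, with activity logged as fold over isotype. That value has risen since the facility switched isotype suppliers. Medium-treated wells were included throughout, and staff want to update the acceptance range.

Possible cause: The denominator has fallen. A nonbinding IgM is not always inert and can reduce myelin ingestion. Fold over isotype equals fold over vehicle divided by isotype/vehicle, so an isotype running at 0.8 of vehicle awards an inactive antibody a score of 1.25.

Remedy: Requalify the positive control against vehicle before changing the range. Run it beside both suppliers' isotypes at equal doses, free of preservative and in the same buffer. Give vehicle wells that buffer, cells and myelin. Complete at least three independent runs.

After background subtraction, form positive/vehicle, isotype/vehicle and positive/isotype within each run. Derive confidence limits from the logged values and return them to the ratio scale. Accept the antibody as a stimulator only when the lower limit for positive/vehicle exceeds 1. Apply the same threshold separately to positive/isotype to establish specificity, and record all three ratios from now on.

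Caution: Suppression has limited support, drawn from microglial cultures, and may not occur in these macrophages. Each product's isotype/vehicle ratio will show whether it does.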